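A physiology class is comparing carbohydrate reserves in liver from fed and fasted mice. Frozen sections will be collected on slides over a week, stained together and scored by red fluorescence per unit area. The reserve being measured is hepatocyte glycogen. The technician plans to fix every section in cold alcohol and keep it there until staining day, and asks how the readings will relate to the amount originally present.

A hasty switch to storage in buffer could wash out the reserve and make a fed liver look fasted. To see why, follow the signal from tissue to image.

Let G be the original polysaccharide per unit area, r the fraction retained and k the fluorescence per unit retained. After background subtraction, periodic acid–Schiff fluorescence is roughly F = k × r × G.

For insoluble amylopectin granules in Toxoplasma cysts, water poses little threat to r, while methanol fixation and storage reduce the signal. That is when 30 minutes in 4% paraformaldehyde, followed by phosphate-buffered saline at 4 °C, is preferable.

Here the material is glycogen, which can leach into water. Protecting r is therefore the priority, and the technician's plan is right.

Fix the sections promptly in alcohol, store them alike and stain them together. Use one unsaturated exposure and an amylase-digested neighboring section to subtract signal from other carbohydrates. With k and r similar between groups, the ratio of corrected fluorescence approximates the ratio of fed to fasted glycogen.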